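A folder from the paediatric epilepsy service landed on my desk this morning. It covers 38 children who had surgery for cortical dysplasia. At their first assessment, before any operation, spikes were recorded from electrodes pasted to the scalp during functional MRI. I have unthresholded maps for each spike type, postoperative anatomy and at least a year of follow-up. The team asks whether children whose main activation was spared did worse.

Before choosing the table, I need to know whether anything distorted the ranking of clusters. Contacts inside the skull can do so by dimming signal around the suspected focus, which is why partial matches in intracranial recordings are left without a prediction. These children were scanned with electrodes on the skin only. I can take the maximum at face value and pool into two groups as usual.

1. I will threshold the positive responses at z > 3.1 with cluster P < 0.01.

2. I will take the two strongest cluster peaks, z1 and z2, and retain maps satisfying 0.0813·z1 + 0.6135·(z1 − z2) > 1. Those with 0.025·z1 + 0.080·(z1 − z2) > 0.302 will be marked as high confidence.

3. I will coregister the postoperative images and outline each cavity without looking at outcomes.

4. I will label a map concordant when its main peak is inside the cavity, or lies within 2 cm and belongs to a cluster that overlaps it. When the main cluster is spared, the label is discordant, whether or not a lesser cluster was removed. Setting the intermediate cases aside would cost sample size for no good reason here.

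5. I will compare Engel I–II with III–IV across the two groups by Fisher's exact test, and report predictive values with intervals. I will also state how many children supplied more than one map.

6. I will repeat the labelling at other thresholds, since cluster extent depends on them. For any child who did badly despite a concordant map, I will search the other confident maps for a second focus.

Experience with these predictions differs from centre to centre, so the team should see how well the split performs in our own children before quoting it to families.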